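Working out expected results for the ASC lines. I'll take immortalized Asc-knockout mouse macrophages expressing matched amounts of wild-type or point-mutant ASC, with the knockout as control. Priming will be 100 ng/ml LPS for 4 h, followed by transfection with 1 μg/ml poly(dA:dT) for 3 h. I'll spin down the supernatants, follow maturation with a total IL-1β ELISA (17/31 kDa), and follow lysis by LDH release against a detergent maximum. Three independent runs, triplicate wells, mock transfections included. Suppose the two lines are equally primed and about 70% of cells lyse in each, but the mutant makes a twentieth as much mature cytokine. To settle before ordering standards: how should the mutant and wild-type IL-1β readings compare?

The obvious expectation is that the mutant will read about a twentieth of wild-type, in line with its output of mature cytokine.

That requires the assay to see only the 17 kDa form, or the supernatant to contain little precursor. Neither applies here. The ELISA recognizes the 31 kDa form too, and 70% lysis will spill much of the pro-IL-1β made during priming. Spinning removes cells and debris but leaves soluble precursor. Since priming and lysis are equal, both lines should release broadly similar amounts of total IL-1β, with the mutant's mostly uncleaved.

As a rough illustration, suppose each releases 100 units. Wild-type might give 60 mature and 40 precursor, and the mutant 3 mature and 97 precursor. With equal detection, both read 100. Even if precursor registered only a fifth as well, they would read 68 and 22, a threefold gap. Mock wells cannot correct for this, because their cells keep the precursor inside.

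I should therefore order a mature-specific assay, along with both mature and precursor standards to check cross-reactivity, or immunoblot the supernatants to separate 17 from 31 kDa.

The twentyfold expectation does not hold for this ELISA. The mutant should read much closer to wild-type, possibly about the same, and its processing defect would be largely hidden.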